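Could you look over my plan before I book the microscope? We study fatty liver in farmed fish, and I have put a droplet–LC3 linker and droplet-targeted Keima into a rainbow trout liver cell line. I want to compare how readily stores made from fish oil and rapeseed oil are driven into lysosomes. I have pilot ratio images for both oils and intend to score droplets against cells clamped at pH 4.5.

First, add tagged LAMP1 and a spectrally distinct lipid stain. Forced lipid uptake can leave lysosomes too weakly acidic to match your clamp, so the oil delivered most could score lowest.

Second, for each oil, with and without induction, identify enclosed droplets in z-stacks and measure the fraction passing your threshold. Unless it is consistently high, compare the oils by enclosure.

Third, look for exocytosis through surface LAMP1 and triglyceride released over six serum-free hours, since exported cargo goes uncounted.

I am extrapolating to trout, so pilot these checks first.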